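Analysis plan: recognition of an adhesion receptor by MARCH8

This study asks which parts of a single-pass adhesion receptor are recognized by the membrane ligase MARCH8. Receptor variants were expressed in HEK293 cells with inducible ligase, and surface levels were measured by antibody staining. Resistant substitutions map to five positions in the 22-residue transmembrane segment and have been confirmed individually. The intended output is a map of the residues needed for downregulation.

The primary analysis will rest on replacement of the whole segment. The point mutants cannot establish a requirement, because each adds a side chain as well as removing one. Even a conservative addition can obstruct a ligase that has no need for the original residue.

1. We will substitute 22 valines for the hydrophobic segment, preserving its boundary anchors, both juxtamembrane regions and the cytoplasmic lysines. Surface expression must be comparable to wild type. Failure to assemble or reach the surface will be recorded as uninformative.

2. Susceptibility will equal 1 − (log P − log B)/(log M − log B). P and M are geometric mean staining with and without ligase, and B is that of receptor-negative cells. Wild type and a resistant tail truncation will be the references.

3. Retained susceptibility will mean that the replaced side chains are dispensable and the point mutants probably interfere. Lost susceptibility will support a sequence requirement, particularly if another ligase still acts on the construct. A polyleucine version will address native valines.

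4. Several juxtamembrane residues on each side will be scanned whatever the outcome, since a determinant can lie outside the bilayer.

5. Transmembrane positions will be judged on nonpolar and weakly polar substitutions. At a recognition site, nearly all should impair downregulation, with further effects three, four and seven residues away. Scattered hits that depend on the introduced residue will suggest interference.

6. If the replacement resists, candidate residues will be restored to it. Replication will allow for a single residue recovering only a small fraction of the response.

Pending the replacement result, hits will be described only as incompatible with downregulation. We will not claim direct contact or distinguish failed binding from failed encounter. Evidence for interference is too narrow to say how often it occurs, so neither outcome is assumed.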